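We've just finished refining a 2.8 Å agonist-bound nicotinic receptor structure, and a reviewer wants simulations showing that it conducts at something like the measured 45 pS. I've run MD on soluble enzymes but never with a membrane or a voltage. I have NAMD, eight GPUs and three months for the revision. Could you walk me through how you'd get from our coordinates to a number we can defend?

First check that your pore is open, because agonist-bound nicotinic structures are often desensitized. Run HOLE: a radius near 2 Å or less at the intracellular end suggests it won't conduct. In that case, give the reviewer the state assignment and simulations alongside an open structure.

Otherwise, build it in CHARMM-GUI Membrane Builder with CHARMM36m, POPC, cholesterol and the recording's main salt, keeping the intracellular portals because they influence conductance. Follow the supplied equilibration.

Cryo-EM coordinates can leave the extracellular entrances too narrow, starving inward current. Relax four replicas for about 1 µs without backbone restraints or voltage, with the agonist weakly tethered. Before seeing any currents, pick two late snapshots with wet, open pores and settled entrance widths. Relaxation may not help every receptor, so include your original model as a control. If the pore collapses, try restraining only its helices.

Restrain each backbone to its own coordinates at 5 kcal/mol/Å². Switch to constant volume and set eFieldOn, with the z component of eField equal to 23.06 times the voltage in volts divided by the box height in Å. Run three 300 ns replicas per structure at both +200 and −200 mV, one per GPU. At 20 to 50 ns/day, both stages take five to twelve weeks, with the control running during relaxation, so benchmark early.

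Count complete crossings, convert to current and divide by voltage, separately for each polarity. At 200 mV, 45 pS means about 56 crossings per microsecond, giving roughly 14% counting error per structure and polarity. Use any remaining time for higher voltage if crossings are scarce. Report replica and snapshot spread and selectivity, and compare with divalent-free recordings if available. Agreement within two- to threefold is defensible, but compare rectification too.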